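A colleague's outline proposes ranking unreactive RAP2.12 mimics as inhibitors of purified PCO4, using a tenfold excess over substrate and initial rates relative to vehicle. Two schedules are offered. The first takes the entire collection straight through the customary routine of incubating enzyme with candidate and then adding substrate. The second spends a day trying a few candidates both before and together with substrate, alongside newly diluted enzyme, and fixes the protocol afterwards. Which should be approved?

Approve the second schedule. Under the first, PCO4 incubated with these mimics will give rates several times those of enzyme incubated with vehicle. The ranking would list strong activators, with nothing to show whether that description depends on the protocol. More replicates would only make the same ambiguous ratios more precise.

When the enzyme encounters mimic and substrate at once, enhancement stays below twofold or does not appear. Addition order is the probable explanation, and the extra day supplies the direct comparison needed to confirm or reject it.

The day should run as follows. Prepare two double-strength solutions, one of enzyme with FeSO4 and ascorbate and one of substrate with TCEP. Put 400 µM candidate into the enzyme solution for one arm and into the substrate solution for the other. After six minutes at 25 °C, mix equal volumes. The reaction should contain 0.1 µM PCO4, 20 µM substrate, 200 µM candidate, 20 µM FeSO4, 1 mM ascorbate and 5 mM TCEP at pH 8.

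Express each initial rate relative to the vehicle control for its own arm. If a candidate's two ratios match, order makes no difference to it. Run unrelated peptides at 200 µM too, because a modest rise can occur with those.

Next, measure enzyme immediately after dilution, both with mimic and without. Real activation is indicated when the preincubated sample surpasses these two and the held control. When the held control has dropped and the preincubated sample only comes close to fresh enzyme, protection from activity loss is an adequate explanation.

The outline should also state how the protocol will be chosen. Any loss during holding is to be corrected first. Agreement between the arms allows the customary routine. Continued enhancement after preincubation calls for trying simultaneous addition, with preincubation kept as a separate condition so that slow binders are not overlooked. Book the pilot day on those terms.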